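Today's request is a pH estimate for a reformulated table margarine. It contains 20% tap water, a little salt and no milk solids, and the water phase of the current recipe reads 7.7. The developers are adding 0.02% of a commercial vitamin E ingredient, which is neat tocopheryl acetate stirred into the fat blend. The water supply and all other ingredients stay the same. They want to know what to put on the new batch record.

An additive can lower pH unexpectedly when it is a water-soluble blend carrying acid alongside its named active, as some green tea powders may be. Here the ingredient is neat tocopheryl acetate. It stays in the fat, has no acidic group and brings no carrier into the water, so reasoning from the named compound is sound. I will enter about pH 7.7 and keep the existing limits. The first batch gets our routine check, in which I melt it at 80 °C and read the separated water at room temperature.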